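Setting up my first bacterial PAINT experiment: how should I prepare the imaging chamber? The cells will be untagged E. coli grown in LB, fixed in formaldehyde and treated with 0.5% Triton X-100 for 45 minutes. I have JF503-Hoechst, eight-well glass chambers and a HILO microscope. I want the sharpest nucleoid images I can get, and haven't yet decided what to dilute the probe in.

Best answer. With transient binding doing the switching, the diluent looks like a free choice, and the temptation is to pick the plainest. However, getting molecules to blink and getting plenty of light from each blink are separate matters. The medium can affect the second, probably by acting on the dye's close surroundings.

For you, the plain choice would be PBS. It would produce convincing images at around 18 nm precision, with nothing to tell you that about 12 nm was available.

You get that improvement from Tris with cysteamine (MEA), in which rhodamine–Hoechst probes give more photons per frame. Although thiols send many dyes dark, these probes keep similar binding times, so leave the MEA in.

On the day, mix 100 mM Tris, 100 mM MEA and 10 mM NaCl, and only then adjust to pH 8.0. Skip the oxygen scavenger. Wash out the Triton and add probe at 400 pM in this buffer, raising it towards 800 pM while spots remain separate. Record 10,000–15,000 frames at 20–30 ms each.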